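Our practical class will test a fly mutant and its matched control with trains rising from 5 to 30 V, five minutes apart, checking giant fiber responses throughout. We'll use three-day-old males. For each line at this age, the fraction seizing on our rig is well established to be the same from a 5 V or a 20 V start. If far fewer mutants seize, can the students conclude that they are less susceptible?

**Best answer:** Most people would ask whether the quiet flies are failed preparations, but your giant fiber checks will identify those.

A subtler issue is that you challenge one animal repeatedly, and early exposures can dampen the response to later ones. In flies, weak trains can apparently ward off seizures despite five-minute rests, more in some genotypes than others, and so imitate resistance.

For that to explain your difference, though, skipping the weak trains would have to change the fraction seizing in at least one line. You already know that it changes neither, under these very conditions. So yes, they can. Run the single ladder, stop at each fly's first seizure, and compare the fractions with Fisher's exact test.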